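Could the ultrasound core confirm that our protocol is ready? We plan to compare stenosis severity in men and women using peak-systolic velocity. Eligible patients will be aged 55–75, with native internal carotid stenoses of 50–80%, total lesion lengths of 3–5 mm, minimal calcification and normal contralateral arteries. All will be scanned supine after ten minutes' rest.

We checked whether anything besides tightness could lift one group's readings, since a surrogate with a second input can manufacture a difference. Food scientists face this when a gel tests soft, probably from trapped air, and its protein network takes the blame.

In carotids, longer lesions can show higher velocities for the same area and so look too tight. The finding is unexplained and varies between laboratories, so studies with longer lesions should check it by plotting velocity against length divided by area.

To mislead you, though, it needs lesions of roughly 7 mm or more that differ in length. Yours all lie in a narrow band below that, where no length effect has been detected. Go ahead without a length correction, recording the highest peak-systolic velocity in each stenosis, but allow for women's tendency to show somewhat higher velocities at the same percentage stenosis before reading a gap as a difference in severity.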